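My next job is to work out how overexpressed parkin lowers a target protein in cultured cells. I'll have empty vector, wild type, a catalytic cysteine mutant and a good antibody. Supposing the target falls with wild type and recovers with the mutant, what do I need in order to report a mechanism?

I need mRNA from all three conditions. Parkin represses transcription too, and the mutation can impair that, so recovery alone won't prove degradation.

If wild type leaves mRNA unchanged, or both lower it equally, I'll keep the mutant. If the mutant represses less, I'll try intact parkin with an N-terminal nuclear export signal and confirm that it shifts. I must match wild-type expression to it, since low abundance could also erase repression. If only wild type lowers mRNA and protein, I'll pursue transcription. If the fusion lowers protein alone, I'll measure ubiquitination and half-life.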